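How much of a tagged molecule's behaviour belongs to the tag? The enzyme ProcM closes rings in peptides, yet a peptide carrying the FLAG detection tag can stay open, possibly because FLAG is densely charged. The enzyme looks inactive, although exchanging FLAG for the more neutral HA tag lets it work.

Sensor builders meet something similar when they attach two fluorescent proteins to a hinged binding protein. Inserting them into the most mobile loops can give fewer working sensors than fusing them to the ends, probably because the bulk hinders folding or closure. In both cases, a part added for observation helps decide what is observed.

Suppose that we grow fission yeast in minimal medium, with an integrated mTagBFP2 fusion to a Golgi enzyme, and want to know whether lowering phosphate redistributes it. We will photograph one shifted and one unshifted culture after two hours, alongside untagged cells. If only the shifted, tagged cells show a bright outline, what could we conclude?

A single modified molecule is speaking for the natural one. Any attachment can block contacts or create new ones, so its effects may be credited to its carrier. Here the enzyme corresponds to the peptide or binding protein, and mTagBFP2 to their additions. We risk reporting a journey that the native enzyme never makes.

The parallels cannot say where a fusion will stray. That comes from budding yeast, where many mTagBFP2 fusions appear spuriously at the plasma membrane in some experiments and not others, for unknown reasons. Untagged and membrane-marker controls miss this. In fission yeast it is only a suspicion, but enough to withhold a conclusion.

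Unlike the sensor, this construct needs more than a new attachment site, which would keep the suspect fluorophore. Substitute GFP, preserving promoter, linker, terminus and copy number. Image both versions, shifted and unshifted, on at least three days, scoring outlined cells separately each day. Claim relocalization only if it reproducibly follows the shift with GFP too.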